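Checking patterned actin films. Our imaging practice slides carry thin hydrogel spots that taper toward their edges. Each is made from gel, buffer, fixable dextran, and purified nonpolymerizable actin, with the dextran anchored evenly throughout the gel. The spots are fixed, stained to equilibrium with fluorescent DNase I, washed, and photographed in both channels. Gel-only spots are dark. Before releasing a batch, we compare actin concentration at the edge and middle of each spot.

1. Divide background-subtracted DNase I by background-subtracted dextran, masking pixels with negligible dextran, because raw brightness follows thickness.
2. Proceed without an extraction control. In cells, DNase I also marks mitochondria and filament pointed ends, so sisters must be permeabilized before fixation to measure that contribution. These spots contain no organelles, and their actin cannot form filaments, so neither source exists.
3. Divide the edge ratio by the middle ratio to cancel dextran loading. Record this directly as relative monomer concentration, with one indicating an even distribution.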